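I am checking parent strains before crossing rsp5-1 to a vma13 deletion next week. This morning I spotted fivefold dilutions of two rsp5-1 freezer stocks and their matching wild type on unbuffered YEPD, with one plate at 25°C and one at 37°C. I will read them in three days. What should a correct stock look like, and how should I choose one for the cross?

A hasty reading of the warm plate alone could mistake a dead or underloaded sample for a temperature-sensitive one, so read the two plates together. A correct stock should grow at 25°C and show little or no growth at 37°C, while wild type grows at both.

That expectation changes on YEPD buffered to pH 5, which is common in vma work and lets rsp5-1 and glc7-12 single mutants grow at 37°C. Your plates are unbuffered, so the ordinary test applies.

1. Check that wild type grew well at both temperatures.
2. Use the 25°C plate to confirm that both stocks are viable and were loaded comparably.
3. Compare matching dilutions at 37°C, and choose a stock that clearly fails there. If one grows well, check its identity and the incubator temperature before using it.
4. Take cells of the chosen stock from the 25°C plate, and carry out the cross and spore isolation at 25°C.

The plates you already have are sufficient for this decision.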